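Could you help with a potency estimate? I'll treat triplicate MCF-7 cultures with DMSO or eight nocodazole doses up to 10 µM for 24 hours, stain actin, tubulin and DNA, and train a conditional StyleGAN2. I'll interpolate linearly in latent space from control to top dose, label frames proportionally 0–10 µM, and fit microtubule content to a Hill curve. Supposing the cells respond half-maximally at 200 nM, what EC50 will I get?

You will probably get a few micromolar, roughly 5 µM if the images change evenly along the path. That is about 25 times the true 200 nM, and it will not measure potency.

The interpolation is set by its endpoints, and nothing ties distance along it to concentration. With a Hill slope near one, real cells would be half-affected just 2% of the way along your dose axis and about 90% affected at 2 µM. The generator will tend to spread that change across the path, putting the halfway appearance near the middle frame, which you have labelled 5 µM. Any drug that reached the same final phenotype by 10 µM would give much the same answer. Training on the intermediate doses may make the frames look more like real partially treated cells, but it won't make your labels correct.

Instead, measure microtubule content in the real images and fit the per-culture values against the actual concentrations. Space your eight doses logarithmically, so that several fall on each side of 200 nM.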